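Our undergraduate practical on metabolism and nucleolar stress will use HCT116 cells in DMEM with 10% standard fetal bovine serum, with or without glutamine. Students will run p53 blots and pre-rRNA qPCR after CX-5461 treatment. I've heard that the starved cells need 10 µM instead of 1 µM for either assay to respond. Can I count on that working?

Yes. In HCT116 cells with ordinary serum and only glutamine missing, 10 µM lowers pre-rRNA and raises p53, while 1 µM does neither. Your conditions are the ones in which the fix is established.

Make both media from glutamine-free DMEM and your usual serum, adding 4 mM glutamine to one. Switch the cells 16 hours ahead, then treat for 8 hours with vehicle, 1 µM or 10 µM. Provide an AMG 232 sample too, since inhibiting MDM2 stabilises p53 even in the starved cells. Have students amplify the 5′ external transcribed spacer and express both assays relative to the vehicle from the same medium.

Keep the 1 µM samples, because they make the lesson. From the blot alone, students will think starvation has broken the p53 pathway, until the qPCR shows that pre-rRNA never fell.

Calling the high-dose response nucleolar stress would take a test of uL5/uL18 dependence. For the model answer, write that glutamine-deprived cells can still activate p53, but need more CX-5461 to do so.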